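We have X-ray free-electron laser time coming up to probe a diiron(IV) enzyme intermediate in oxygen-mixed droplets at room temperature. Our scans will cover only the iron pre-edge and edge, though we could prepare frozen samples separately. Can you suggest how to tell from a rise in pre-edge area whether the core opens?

A strong pre-edge means only that at least one iron is far from centrosymmetric, whatever the light source. Calculations on high-spin methane monooxygenase give open-core intensity even for an asymmetric closed core with terminal hydroxide. Check this for your enzyme by computing that candidate beside symmetric closed and open ones, all calibrated alike. Freeze the same intermediate for EXAFS and Mössbauer, then select the model that best matches area, Fe–Fe separation and Mössbauer spectrum together. If you obtain only the rise, publish its kinetics and leave the topology unassigned.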